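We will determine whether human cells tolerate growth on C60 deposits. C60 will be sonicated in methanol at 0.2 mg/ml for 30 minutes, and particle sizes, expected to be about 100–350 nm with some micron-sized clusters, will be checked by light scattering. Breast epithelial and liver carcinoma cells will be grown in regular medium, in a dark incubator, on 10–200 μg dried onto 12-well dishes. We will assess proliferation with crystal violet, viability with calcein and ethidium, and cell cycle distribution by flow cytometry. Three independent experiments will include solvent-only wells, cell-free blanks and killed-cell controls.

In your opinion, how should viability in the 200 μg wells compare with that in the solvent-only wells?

Standard viability assays were developed largely for soluble compounds acting on cells attached to clear plastic. They assume that the test substance reaches the cells and that it leaves the optical readout intact. C60 is a dark, practically insoluble solid, so both assumptions deserve examination.

A dried coating might conceal toxicity because little material enters the medium. However, 200 μg over about 4 cm² is roughly 50 μg/cm², equivalent to a solid layer about 0.3 μm thick. Cells settle directly onto abundant particles, many small enough to engulf, so contact is substantial. A fine dispersion or a soluble derivative could behave differently, but the question concerns growth on deposits, for which this is the appropriate exposure. The main route to C60 toxicity, light-driven production of reactive oxygen, is largely absent in a dark incubator, and the methanol evaporates before seeding. Brief handling and prompt imaging should add little damage.

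The deposit could also absorb light or quench nearby dye, dimming calcein or hiding ethidium-positive nuclei. Contact quenching acts over nanometres, whereas these dyes report from the whole cytoplasm and nucleus. Absorption may reduce brightness, particularly behind large clusters, but it would have to make cells unclassifiable to alter a counted live fraction. That is unlikely across a thin, patchy coating, and killed cells on coated wells would reveal it. Scoring individual cells is therefore preferable to comparing whole-well fluorescence. Any substantial loss of dead cells by detachment would also appear in the blank-corrected crystal violet readings.

Viability in the 200 μg wells should be essentially the same as in the solvent-only wells for both lines, with the great majority of cells calcein-positive and few ethidium-positive, roughly 90% or more alive in healthy cultures. That result would support tolerance of pristine C60 deposits in the dark over the period tested.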